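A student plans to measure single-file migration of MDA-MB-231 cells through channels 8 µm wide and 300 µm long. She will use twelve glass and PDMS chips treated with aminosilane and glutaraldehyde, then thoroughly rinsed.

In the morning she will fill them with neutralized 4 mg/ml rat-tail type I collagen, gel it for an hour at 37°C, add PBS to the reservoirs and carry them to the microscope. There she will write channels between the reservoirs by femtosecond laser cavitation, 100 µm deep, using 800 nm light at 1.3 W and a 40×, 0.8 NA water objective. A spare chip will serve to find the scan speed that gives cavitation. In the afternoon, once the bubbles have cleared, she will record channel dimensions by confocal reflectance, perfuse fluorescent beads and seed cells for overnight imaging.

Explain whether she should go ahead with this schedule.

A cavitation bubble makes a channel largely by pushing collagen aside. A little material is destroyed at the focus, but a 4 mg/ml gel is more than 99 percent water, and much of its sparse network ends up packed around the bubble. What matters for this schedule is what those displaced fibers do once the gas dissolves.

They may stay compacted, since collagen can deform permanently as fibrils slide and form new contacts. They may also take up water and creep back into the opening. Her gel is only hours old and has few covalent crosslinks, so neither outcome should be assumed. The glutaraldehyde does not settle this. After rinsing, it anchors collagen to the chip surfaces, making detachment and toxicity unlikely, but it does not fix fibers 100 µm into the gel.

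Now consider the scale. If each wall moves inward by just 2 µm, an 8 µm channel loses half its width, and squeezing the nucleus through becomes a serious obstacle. A little more movement would close it altogether. So is the gel ready to hold a wall when she writes it? Collagen looks set as soon as its fibrils form a connected network, but that network can go on consolidating afterward. Writing straight after an hour of gelation risks opening channels that close as the gas disappears, and changing the scan speed would not strengthen the gel.

Her spare could give false reassurance, since a track propped open by a bubble looks like a channel. The afternoon images and beads would reveal closure, but only after all twelve chips had been written. The minimum wait is uncertain, but giving the collagen a day costs very little.

She should change the schedule by casting the gels the previous morning and keeping them hydrated at 37°C for about 24 hours before writing. She should choose her scan speed on an equally aged spare, confirming that its channels stay near 8 µm and pass beads after all the gas has gone, and then write and seed the twelve.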